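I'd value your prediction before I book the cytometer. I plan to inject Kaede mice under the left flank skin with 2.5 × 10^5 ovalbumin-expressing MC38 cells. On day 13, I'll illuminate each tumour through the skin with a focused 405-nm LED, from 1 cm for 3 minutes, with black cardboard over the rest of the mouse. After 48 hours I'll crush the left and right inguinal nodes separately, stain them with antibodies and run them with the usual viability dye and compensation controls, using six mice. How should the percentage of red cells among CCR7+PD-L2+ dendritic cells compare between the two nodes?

The light turns Kaede red in the tumour and overlying skin, and CCR7+PD-L2+ dendritic cells are the ones that migrate through lymphatics to the draining node, here the left inguinal. Forty-eight hours allows them to arrive while still red. Could you convert that nearby node directly? It would have to lie in the exposed area, but the beam is focused, the surroundings are masked and violet light penetrates tissue poorly, so I'd expect little of that. These cells rarely recirculate, leaving them almost no route to the opposite side.

I'd expect a clear red population on the left, probably a minority of the gate, and close to zero on the right.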